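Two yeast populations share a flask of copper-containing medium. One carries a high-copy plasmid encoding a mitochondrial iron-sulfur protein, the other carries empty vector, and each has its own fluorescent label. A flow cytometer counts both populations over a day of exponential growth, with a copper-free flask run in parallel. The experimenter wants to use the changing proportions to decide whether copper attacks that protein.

Each population grows exponentially, so their ratio R follows ln R(t) = ln R(0) + st, where s is the difference in growth rates.

As a simple model, let growth rate be g × min(1, C/D), where g is the maximum rate, C is the pathway capacity surviving copper, and D is demand. Extra protein raises C. If C already exceeds D, both populations grow equally and s is zero despite real damage. Counting more cells cannot help. A mild host defect that leaves C below D makes s positive.

Therefore, build both competitors in Hap1-defective BY4741, fit ln R against time, and subtract the copper-free slope. In robust W303, lower C instead: compete a partially functional allele against wild type at barely inhibitory copper and look for a negative corrected slope.

Removing antioxidant defenses adds a separate cost, probably iron released from extra clusters, which can push s to zero or below.

This capacity model is unproven, and the host dependence rests on ferredoxin with copper. Check it by repeating the competition with HAP1 restored, keeping hits even if their advantage disappears.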